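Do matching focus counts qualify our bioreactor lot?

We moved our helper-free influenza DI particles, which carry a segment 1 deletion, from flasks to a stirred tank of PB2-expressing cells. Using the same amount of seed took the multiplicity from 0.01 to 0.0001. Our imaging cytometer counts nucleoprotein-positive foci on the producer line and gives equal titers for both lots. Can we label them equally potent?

Not yet. With PB2 supplied by the cells, foci should form whether or not particles carry the DI segment. Sparse inoculation probably lets those without it multiply, which can weaken suppression over tenfold at an unchanged titer. Compare the lots by replicate RT-qPCR, dividing deletion-junction copies by the mean of segments 5 and 8. Then let interference decide: challenge non-complementing cells at a multiplicity of 0.01 with each lot present, and plaque the output on non-complementing cells. Evidence across production systems is thin, so repeat this at each scale.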